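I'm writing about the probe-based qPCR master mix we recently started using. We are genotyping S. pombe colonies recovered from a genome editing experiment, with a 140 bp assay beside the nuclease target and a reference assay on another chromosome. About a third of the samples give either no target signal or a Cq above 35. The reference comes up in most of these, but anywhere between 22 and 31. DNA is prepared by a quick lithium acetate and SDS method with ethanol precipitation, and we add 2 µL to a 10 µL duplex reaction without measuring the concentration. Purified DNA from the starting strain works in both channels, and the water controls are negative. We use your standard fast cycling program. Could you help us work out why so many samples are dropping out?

My best bet is variable DNA quality and input, since a reference spanning nine cycles implies roughly a 500-fold range in amplifiable template. Residual SDS or ethanol can inhibit PCR, and your extract makes up 20% of the reaction. However, some dropouts may be real edits.

Rerun a few failed and successful samples neat and at 1:10, alongside extracts spiked with purified parental DNA. Compare with the spike alone.

- If dilution improves the signal, or the spike is delayed, you have inhibition. Wash pellets with 70% ethanol, dry them, spin out debris after resuspension and use 1 µL of diluted extract.
- If dilution delays Cq by about 3.3 cycles and the spike is unaffected, a late reference means too little DNA. Re-extract from more fresh cells, aiming for 1 to 10 ng per reaction.
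- If the reference is strong and only the target is missing, suspect a deletion or rearrangement affecting a primer or probe site. Run the target alone to exclude duplex competition, then amplify across the locus with primers 1 to 2 kb either side and sequence. Move them farther out if nothing amplifies. If that fails and the target is near an end of chromosome I or II with no essential gene beyond it, cells may have lost the tip and gained a new end by recombining at a repeat. Check with short PCRs at intervals extending tens of kilobases inward.

I would keep the cycling program, since purified DNA works. Only call target loss when the reference is below about 27, and column-purify any samples that remain ambiguous. Keep the dropout colonies, as they may include your edits.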